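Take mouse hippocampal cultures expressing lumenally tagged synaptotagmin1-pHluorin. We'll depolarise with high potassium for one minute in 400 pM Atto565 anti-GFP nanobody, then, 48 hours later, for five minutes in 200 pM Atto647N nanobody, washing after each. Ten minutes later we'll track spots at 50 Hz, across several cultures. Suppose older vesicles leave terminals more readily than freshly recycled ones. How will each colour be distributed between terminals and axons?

We should find both colours in terminals and along axons, but in different proportions. Atto647N, marking vesicles recycled minutes earlier, will be concentrated in terminals, while a larger share of the Atto565 spots will lie in the axons between them. The older label need not be mostly axonal, since the size of the shift depends on how quickly vesicles leave and are recaptured.

Each depolarisation exposes the lumenal pHluorin to nanobody, which binds tightly and is carried inside by endocytosis. Both labels therefore start mainly at terminals, but the first has had two days to age and disperse, and the second only ten minutes.

Could we be tracking nanobody that never bound its target? At 400 pM, a vesicle lumen of roughly 2 × 10⁻²⁰ litres would trap a free molecule only about once in 200,000 events, and even a 200 nm endosome would do so only about once in a thousand. Binding to the tag captures nanobody far more efficiently. Weak sticking should also contribute little at these concentrations after washing. Any that remained would probably favour the fresher, more hydrophobic Atto647N, scattering it along axons and narrowing the difference we expect.

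We can therefore treat the tracks as predominantly tagged vesicles. Comparing each colour's axonal fraction within each culture, which allows for the different labelling doses, we should see a higher value for Atto565 than for Atto647N.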